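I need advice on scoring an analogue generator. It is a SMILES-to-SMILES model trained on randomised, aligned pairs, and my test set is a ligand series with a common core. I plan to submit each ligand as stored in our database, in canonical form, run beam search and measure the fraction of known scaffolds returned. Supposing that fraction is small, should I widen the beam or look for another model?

Most people would ask for more outputs first, but canonical inputs can miss most scaffolds even after thousands of samples. Change the input string instead. With ANNalog on orexin-2 antagonists sharing a core, putting that core first roughly doubles beam-search recall and roughly quadruples sampled recall. Forcing it as the decoder's prefix adds more.

Match the core by substructure, shuffle atoms with RenumberAtoms and write with canonical=False until _smilesAtomOutputOrder confirms that the core leads. Supply those opening tokens as already generated, without locking any site you want changed. Switch to multinomial sampling, ideally with 5,000 outputs per ligand. Average the fraction of distinct known Bemis–Murcko scaffolds recovered, omitting each input's own from numerator and denominator.

For another model or very different chemistry, compare recall and core retention on a few dozen ligands, giving canonical, randomised core-late, core-first and forced-core inputs equal budgets. Unless that favours another format, judge your generator on the forced-core run before you consider replacing it.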